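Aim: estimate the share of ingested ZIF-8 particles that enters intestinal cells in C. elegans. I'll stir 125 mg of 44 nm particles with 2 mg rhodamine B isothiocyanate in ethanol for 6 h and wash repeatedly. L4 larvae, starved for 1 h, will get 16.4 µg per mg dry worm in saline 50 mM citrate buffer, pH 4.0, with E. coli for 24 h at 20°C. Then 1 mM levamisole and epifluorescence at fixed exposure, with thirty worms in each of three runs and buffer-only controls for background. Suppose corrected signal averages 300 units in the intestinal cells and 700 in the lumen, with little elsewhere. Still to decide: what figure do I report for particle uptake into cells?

ZIF-8 is held together by bonds between zinc and 2-methylimidazolate. Acid protonates the linker and breaks those bonds, and citrate speeds the process by chelating zinc. The framework has no good amine partner for an isothiocyanate, so the rhodamine will be mostly adsorbed, and it reports particle position only while it stays on an intact particle.

Could the dye come off and travel alone? A small leak would be tolerable, but 50 mM citrate at pH 4.0 is effectively a digestion solution for ZIF-8. With buffer in large excess, 44 nm particles should dissolve in roughly minutes, against a 24 h exposure. The dye will be released largely before the worms even swallow it. Free rhodamine can enter intestinal cells and accumulate there, giving just this pattern. Washing beforehand cannot prevent that, and buffer-only controls correct only for autofluorescence.

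I therefore have no particle uptake figure to report. The tempting 300/(300 + 700) = 30% describes relative dye brightness, and would need integrating over compartment volumes even to give the share of dye.

Next, I should move to a near-neutral medium without citrate or phosphate, check particle survival and dye release over 24 h, and add matched free-dye and predissolved-particle controls. Because the gut lumen is itself acidic, claiming cellular entry will still require direct evidence of particles inside cells, such as electron microscopy with zinc mapping.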